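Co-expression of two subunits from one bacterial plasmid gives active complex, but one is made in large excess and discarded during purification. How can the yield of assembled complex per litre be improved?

Shift expression towards the limiting subunit, since it sets the yield of complex. Reducing the abundant one helps mainly when it frees capacity or improves growth.

First run total, soluble, flow-through and eluted fractions on a gel, allowing for subunit size when comparing bands. If the limiting subunit is scarce in the total lysate, work through these steps in order.

1. Improve its translation initiation. Give it a strong ribosome-binding site about 5 to 9 bases before an ATG, and make the first 10 to 15 codons A/T-rich with synonymous changes to reduce mRNA structure.
2. Turn down the abundant subunit with a weaker ribosome-binding site or a GTG or TTG start. Two levels of the limiting subunit against three of its partner make a manageable panel of six constructs. Check on the gel that it really falls, because start codons vary in strength and order between genes in E. coli. If none gives a useful level, randomize that start codon with an NNN primer and screen for complex activity.
3. If the genes share a transcript, put the limiting one first, where expression is usually higher.
4. If it still lags, give it its own promoter or add a second copy, recoded to avoid recombination. Compatible plasmids with separate inducers are better if you want to adjust the ratio without further cloning.

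If the limiting subunit is plentiful but insoluble, making more is unlikely to help. Induce overnight at 16 to 20 °C with less inducer, around 0.1 mM IPTG for a lac-controlled system, then try a cleavable MBP or SUMO fusion. If it is being degraded, harvest earlier and use a protease-deficient host such as BL21. In either case, reduce its partner cautiously, because the excess may be stabilising it.

Compare candidates in 25 to 50 mL cultures by purified complex and activity per volume of culture, since a tidier ratio can conceal a lower yield. Put the affinity tag on the limiting subunit, so that the surplus partner flows through without occupying resin, and confirm assembly by size exclusion. Then grow the winner in well-aerated Terrific Broth or autoinduction medium, which often gives several times the biomass of LB.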